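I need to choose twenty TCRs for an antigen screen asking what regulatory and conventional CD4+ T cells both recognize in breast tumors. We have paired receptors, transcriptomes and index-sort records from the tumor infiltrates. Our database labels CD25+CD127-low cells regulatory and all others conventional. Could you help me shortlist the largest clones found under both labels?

First establish which cells make each clone "conventional." Breast tumor CD25+CD127+ cells can resemble activated Tregs and share their receptors, so your shortlist could fill with entirely Treg-like clones.

Recount each patient's clones across CD25-negative, CD25+CD127-low and CD25+CD127+ cells. Compare FOXP3, CCR8, LAYN and CTLA4 across those groups, since this pattern has limited support. Rank by size the clones containing both Tregs and CD25-negative members that lack the Treg program. List clones shared only with Treg-like CD25+CD127+ cells separately, even if that leaves fewer than twenty candidates.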